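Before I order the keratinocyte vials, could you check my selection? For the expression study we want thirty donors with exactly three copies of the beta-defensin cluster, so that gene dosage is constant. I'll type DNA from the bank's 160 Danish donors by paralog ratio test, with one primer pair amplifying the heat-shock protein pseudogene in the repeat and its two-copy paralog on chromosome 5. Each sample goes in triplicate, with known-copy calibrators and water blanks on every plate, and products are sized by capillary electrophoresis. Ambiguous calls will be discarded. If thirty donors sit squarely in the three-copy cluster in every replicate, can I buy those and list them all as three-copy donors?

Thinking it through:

I first wonder whether the bank is large enough. In northern Europeans four copies is the commonest state, at roughly 40 percent, and three copies perhaps 15 to 20 percent. That gives about 65 four-copy donors and 25 to 30 three-copy donors, so finding thirty is plausible, though tight.

Could noise move donors between those groups? Their expected ratios are 2.0 and 1.5, which triplicates and calibrators should separate, especially with ambiguous calls discarded. Shared primers largely cancel efficiency differences, electrophoresis distinguishes the products, and blanks cover reagent contamination.

That leaves errors that would repeat in every well. The assay counts amplifiable pseudogene copies, and a pseudogene has little constraint against sequence change. If one repeat carries a variant that blocks a primer, a four-copy donor gives three signals against two and lands squarely in the three-copy cluster. Replicates would agree, the call would look unambiguous, and calibrators could not reveal a variant in someone else's DNA.

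Would that be too rare to matter? I don't know the frequency in this bank, but those 65 donors carry 260 repeats. If just one percent failed to amplify, two or three donors would be misassigned, approaching a tenth of the selected panel. Because the four-copy group is the larger one, selection concentrates these errors. Even a one percent rate would therefore make an entirely correct list unlikely, and the study depends on constant dosage.

I expect most of the thirty to be right, but I see a real risk that a few carry an extra copy, so I would not buy and label them on this test alone. Confirm the candidates' existing DNA with an assay independent of that pseudogene, preferably MLPA with several probes across the defensin cluster. Then order only the donors for whom both methods give three, even if that leaves slightly fewer than thirty.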